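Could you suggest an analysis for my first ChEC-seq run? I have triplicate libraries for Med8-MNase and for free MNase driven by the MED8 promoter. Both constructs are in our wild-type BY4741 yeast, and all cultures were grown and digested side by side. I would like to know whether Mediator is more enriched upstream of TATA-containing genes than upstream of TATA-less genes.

Divide the Med8 signal by the free-MNase signal, as usual. That ratio can mislead across genotypes, when a mutation changes the control's expression or cleavage and so imitates a binding change. Your two gene classes share one wild-type background and the same control libraries, so that cannot happen here.

Sum each gene's signal over the 500 bp before its transcription start, convert to counts per million, and average consistent replicates. Then calculate log2(Med8/free MNase), which accounts for how readily each promoter is cut, and compare the classes with a Wilcoxon rank-sum test.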